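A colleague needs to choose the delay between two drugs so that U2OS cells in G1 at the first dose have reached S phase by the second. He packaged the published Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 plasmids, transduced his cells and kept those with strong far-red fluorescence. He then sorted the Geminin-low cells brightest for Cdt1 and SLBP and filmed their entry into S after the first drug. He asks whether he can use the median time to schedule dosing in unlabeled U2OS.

He should not use that median yet, because two of his choices could make the delay too long. Sorting on far-red favored H1-Maroon1, whose stable lentiviral expression can hold back U2OS proliferation. His second gate then favored cells that are frequently quiescent or senescent and reach S late, if at all. Ordinary G1 cells might already have passed through S when his second dose arrives.

He should remake the line with only Geminin, Cdt1 and SLBP, which distinguish all the stages he needs. That means confirming the EcoRI sites, dropping out the histone fusion, religating and sequencing before making virus. Neomycin resistance on one vector and hygromycin resistance on the other will replace the far-red sort.

For the repeat movie, he should wait at least 48 hours after passage and collect Geminin-low cells with modest Cdt1 and moderate SLBP, omitting the brightest group.

The histone's effect is not well characterized, so no correction factor can salvage his estimate. He should check growth against the parental line and confirm the new delay with an EdU pulse in unlabeled cells.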